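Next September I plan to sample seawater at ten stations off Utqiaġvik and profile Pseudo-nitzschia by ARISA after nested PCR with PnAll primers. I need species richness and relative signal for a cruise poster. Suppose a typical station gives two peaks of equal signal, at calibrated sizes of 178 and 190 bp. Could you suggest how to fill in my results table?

Reporting two species at 50% each would double your richness and halve the share of P. arctica, the 178 bp peak. The 190 bp product, common in Alaskan profiles from this assay, is Fragilariopsis oceanica. Identify peaks before tallying them, confirming common ones by sequencing. Start by trying only confirmed Pseudo-nitzschia in the count and denominator, which here gives one species at 100%. Compare that with the all-peak version across stations to see what changes. Caption the poster table as confirmed species only, and show F. oceanica and any unassigned peaks separately as fractions of the whole signal.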